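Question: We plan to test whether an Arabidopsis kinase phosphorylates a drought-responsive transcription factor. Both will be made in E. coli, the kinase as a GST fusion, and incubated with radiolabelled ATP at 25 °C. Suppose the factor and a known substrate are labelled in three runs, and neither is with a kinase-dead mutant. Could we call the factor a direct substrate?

Best answer: Most readers would worry about a second plant kinase coming through the purification, but bacterial expression disposes of that. What concerns me is that all your evidence would come from an enzyme with another protein joined to it. Such an addition has surfaces of its own, and can produce behaviour that gets credited to its carrier. In nematode neurons, the fluorescent tag mNeonGreen forms spots unaided, probably by clumping, so an evenly spread protein could seem to occupy organelles.

Your band might similarly owe its existence to GST, giving you a false link in the drought pathway. That is only a suspicion, since the evidence comes from one animal kinase, VRK1, and the mechanism is unresolved.

Still, a GST-kinase preparation can repeatedly label a protein that the untagged enzyme doesn't, while treating its known substrate normally. A dead mutant loses real and tag-enabled activity alike. Divide one preparation, cleave one portion and clear away tag and protease, then mock-treat the other. Test both on both substrates, matching molarity, time and exposure in the linear range. Claim direct phosphorylation in vitro if the ratio of factor to known substrate holds. If only the factor's band vanishes, report it as dependent on the tagged preparation.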